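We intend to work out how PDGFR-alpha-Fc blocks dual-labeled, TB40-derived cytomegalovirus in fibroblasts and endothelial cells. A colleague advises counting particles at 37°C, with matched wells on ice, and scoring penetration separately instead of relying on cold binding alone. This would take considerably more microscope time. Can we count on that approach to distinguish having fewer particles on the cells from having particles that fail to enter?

Yes, it separates those two effects. If a cell retains N particles and a fraction f penetrates, it receives Nf capsids. Hence:

Relative delivery = (N treated / N control) × (f treated / f control).

To obtain both terms, pretreat virus for two hours, expose cells for 20 minutes at 37°C, and chase for 100 minutes in medium with the same treatment. All particles give N, and the envelope-free share gives f. In fibroblasts, expect ratios near a half and a quarter. In endothelial cells, expect N to fall to about a quarter, with no specific penetration defect. Cold counts could miss the drop in N, as they seem to in fibroblasts on thin, unmatched evidence.

However, N equals particles attached minus particles lost, so its fall alone does not prove impaired attachment. Using the same stock and dose, run 20 and 90 minutes on ice too, and fix every arm with and without the chase. Assign an immediate deficit to attachment, and a deficit seen only after the chase to detachment or degradation.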